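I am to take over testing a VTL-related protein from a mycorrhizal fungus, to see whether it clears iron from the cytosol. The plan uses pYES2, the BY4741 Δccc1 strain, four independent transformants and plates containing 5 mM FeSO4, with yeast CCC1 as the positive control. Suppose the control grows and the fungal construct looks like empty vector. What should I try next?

All my replicates would have one thing in common, the host they were made in. Repetition catches accidents in individual clones, but cannot uncover something inherited by them all. If that shared inheritance hides a slight growth advantage, I will get the same wrong answer every time, while a strong control may grow regardless.

So four negative transformants amount to one test of BY4741. Plant VTLs can fail there despite partly rescuing in DY150, a W303 derivative. That is thinly documented and has no known mechanism, so I can only suspect it of a fungal relative. But I could spend a month rebuilding a sound construct, or write off a real transporter.

My next move would be to put the unchanged plasmid into DY150 Δccc1, with the parent strain, empty vector and, ideally, a plant VTL known to complement as controls. Keeping the galactose medium and iron the same means that rescue there would point to background. Only after a second failure would I lower the iron and check protein accumulation and localisation. Better still, I will request DY150 now and begin with it.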